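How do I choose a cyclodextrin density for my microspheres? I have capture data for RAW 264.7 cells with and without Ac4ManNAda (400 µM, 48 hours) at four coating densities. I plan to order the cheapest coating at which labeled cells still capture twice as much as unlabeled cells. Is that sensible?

You could end up buying a coating that contributes nothing. Adamantane labeling alone activates these cells, raising CD11b and pushing CD86 and F-actin to roughly LPS levels without inducing nitric oxide. Choose the density using coated-sphere capture minus uncoated-sphere capture within one labeled batch, and confirm that preblocking the spheres with amantadine shrinks that gap. Also compare those markers against vehicle after free amantadine (up to 800 µM) or ManNAc (2 mM), without cyclodextrin. Expect partial activation from the tag and none from the sugar.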